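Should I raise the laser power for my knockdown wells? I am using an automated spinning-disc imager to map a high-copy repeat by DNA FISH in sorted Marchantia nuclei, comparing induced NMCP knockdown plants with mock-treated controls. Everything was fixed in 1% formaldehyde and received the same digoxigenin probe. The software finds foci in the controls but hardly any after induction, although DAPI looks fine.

**Best answer:** Try less formaldehyde first. Fixation that suits control nuclei can eliminate the signal in NMCP-deficient ones, even from a plentiful repeat, and extra illumination cannot reveal probe that is absent. Refix both groups at 0.1% (100 µL of 16% stock in 16 mL total), with 0.3% and 1% alongside, keeping time and temperature equal. Use one concentration that gives intact nuclei, the normal control pattern and high, similar detection in both groups. The basis for 0.1% is qualitative and comes from knockouts, so this series is your check that it suits a knockdown.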